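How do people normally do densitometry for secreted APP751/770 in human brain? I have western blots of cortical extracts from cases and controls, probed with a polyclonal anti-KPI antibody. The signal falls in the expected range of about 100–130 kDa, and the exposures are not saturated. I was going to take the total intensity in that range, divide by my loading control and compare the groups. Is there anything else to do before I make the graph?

That total could overstate secreted APP twice over.

The first excess comes from a band around 100 kDa that anti-KPI can detect in cortex, although neither sAPPα nor sAPPβ antibodies bind it. Immature APP and APLP2 are candidates. It has been characterised with just one antiserum in a handful of samples, so look for yourself. On a 7.5% gel blot, detect anti-KPI and cleavage-specific anti-sAPPα in separate fluorescence channels, using different host species, and check sAPPβ alongside. Keep only the KPI band superimposed on the higher sAPPα band, since the lower one is from APP695 and has no KPI. Use one box size throughout, put its bottom edge in the trough between the KPI bands, and record the excluded signal separately.

The second excess is full-length APP within the band you kept. Detergent extracts retain it even after ultracentrifugation. Unless you have a detergent-free, high-speed supernatant shown to lack it with an APP C-terminal antibody, your graph shows pooled APP-KPI. For secretion, plot the upper band from each cleavage-specific antibody.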